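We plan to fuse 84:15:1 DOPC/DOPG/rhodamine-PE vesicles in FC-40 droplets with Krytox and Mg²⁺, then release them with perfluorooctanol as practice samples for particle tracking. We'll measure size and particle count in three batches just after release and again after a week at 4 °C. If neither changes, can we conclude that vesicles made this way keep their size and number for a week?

Recovering a mixture from an emulsion raises the possibility that some components get left behind more than others. That does occur here: DOPC and dye come through about a third as well as DOPG, so expect roughly 35% DOPG. Anyone claiming a result for a particular lipid ratio would need to set the mix from measured retentions and verify the product.

Your claim, though, concerns whatever this procedure makes, and both measurements follow release. The enrichment is already present at baseline, and will be present in the samples you use. So yes, unchanged readings would support your conclusion. Keep the recipe, and compare each batch with itself using the same instrument settings.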